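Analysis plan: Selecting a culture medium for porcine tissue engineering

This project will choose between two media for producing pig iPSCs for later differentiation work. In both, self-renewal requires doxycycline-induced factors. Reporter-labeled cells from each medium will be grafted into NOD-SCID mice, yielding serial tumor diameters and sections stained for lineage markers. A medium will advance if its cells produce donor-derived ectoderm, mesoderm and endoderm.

We will match grafts by size at withdrawal, because a fixed early cutoff could reject a medium whose smaller tumors simply regress without transgene support. Each mouse will receive 2 mg/mL doxycycline water until its tumor approaches 10 mm, welfare permitting, with about seven weeks budgeted. Collection will follow seven drug-free days, when all three lineages can already be detectable. Halving of the diameter or shrinkage to 5 mm will trigger earlier collection. Because these timings are provisional, we will check them against daily withdrawal measurements. Grafts too depleted to stain will count as inconclusive.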